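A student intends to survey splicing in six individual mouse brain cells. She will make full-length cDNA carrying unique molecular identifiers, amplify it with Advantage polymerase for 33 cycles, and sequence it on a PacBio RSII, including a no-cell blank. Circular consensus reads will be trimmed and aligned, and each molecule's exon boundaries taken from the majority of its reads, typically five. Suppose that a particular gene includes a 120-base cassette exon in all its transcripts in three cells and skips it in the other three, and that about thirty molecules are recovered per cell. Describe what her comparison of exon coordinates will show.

Her exon coordinates come from where the aligner breaks each read against the genome, so errors near a junction could shift a boundary and suggest a false isoform. PacBio errors are mostly small insertions and deletions, and circular consensus followed by a majority of about five reads removes most of them. An early PCR error can survive that vote, but is usually a single substitution in one molecule. These errors might move an occasional boundary by a few bases, but would not cleanly remove 120.

Template switching or PCR chimeras could produce larger changes. To mislead her, though, they would have to hit the exact splice sites in most of thirty independently tagged molecules in three cells, while sparing the other three. If the cells really spliced alike, she would see one dominant structure everywhere with scattered oddities.

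Her comparison should therefore show two clear groups. In three cells, essentially all molecules will contain the 120-base exon, with a junction on either side. In the other three, the upstream exon will join directly to the downstream one, with the flanking boundaries unchanged. A few molecules may show offsets of a base or several, which she should not count as new isoforms.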